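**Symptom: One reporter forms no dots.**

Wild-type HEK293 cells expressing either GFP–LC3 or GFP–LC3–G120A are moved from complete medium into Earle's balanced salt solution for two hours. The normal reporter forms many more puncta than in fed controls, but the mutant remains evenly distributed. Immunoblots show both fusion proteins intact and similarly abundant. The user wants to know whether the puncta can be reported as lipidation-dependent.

**Diagnosis:** Nothing is wrong. A diffuse mutant is ambiguous when an unfamiliar stimulus recruits LC3, because endogenous lipidated LC3 may conceal binding that needs no lipid anchor. That situation warrants testing both reporters in ATG5 knockouts. Incubation in Earle's solution, however, is ordinary starvation, for which the lipidation requirement is established.

**Action:** Subtract fed from starved puncta per cell for each reporter, and summarize across independent experiments. Report the increase as lipidation-dependent, with G120A as the negative control. No knockout line is needed.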